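Detergent agarose gels are meant to compare the sizes of protein aggregates. They preserve only detergent-resistant material and resolve small assemblies poorly, so vesicle preparations that differ greatly in those assemblies can look alike.

Now take a standard antibody against the fly germ cell protein Vasa. It binds one species' version only, so hybrid ovaries seem empty wherever just the other version is detectable. Both methods show one form of their target and hide the rest.

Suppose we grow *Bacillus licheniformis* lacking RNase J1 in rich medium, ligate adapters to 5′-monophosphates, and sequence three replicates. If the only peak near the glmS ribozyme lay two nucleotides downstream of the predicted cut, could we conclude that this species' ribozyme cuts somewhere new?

Again we have a selective detector, and whatever it rejects will seem not to exist. The ligase is our antibody, and the ribozyme's 5′-hydroxyl is the version it misses. So the blank at the predicted position tells us nothing.

Unlike the fly stain, however, this track may offer a misleading substitute. In J1-deficient *B. subtilis*, an unidentified activity removes two nucleotides from that hydroxyl end, leaving a monophosphate at +3, where +1 is the first nucleotide after the cut. In another species, we can only suspect the same. Before claiming a new site, map the RNA by cDNA circularization, which ignores phosphorylation. If trimming is responsible, that should reveal the original end at the predicted position.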